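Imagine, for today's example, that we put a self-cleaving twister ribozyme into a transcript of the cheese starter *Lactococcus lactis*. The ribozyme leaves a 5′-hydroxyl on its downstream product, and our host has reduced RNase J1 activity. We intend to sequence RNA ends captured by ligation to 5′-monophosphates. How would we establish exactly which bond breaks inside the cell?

Most people would pick the tallest peak. But this ligation misses hydroxyl ends. In *Bacillus subtilis* lacking RNase J1, glmS ribozyme cuts show up two nucleotides too far downstream. That isn't established for twister in *Lactococcus*, but the same behavior would give us the wrong bond. So don't automatically subtract two. Locate the cut with Rend-seq, end-enriched RNA sequencing that captures hydroxyl ends through cDNA circularization. Then map the upstream fragment's 3′ end in a strain lacking its 3′ exonucleases, and assign the bond where the two ends meet.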